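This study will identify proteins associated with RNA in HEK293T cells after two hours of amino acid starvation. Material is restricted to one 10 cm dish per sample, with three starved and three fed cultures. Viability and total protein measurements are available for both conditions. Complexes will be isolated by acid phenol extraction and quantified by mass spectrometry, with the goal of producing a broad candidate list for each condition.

Discovery samples will be crosslinked for 10 minutes at room temperature in PBS containing 0.1% formaldehyde and quenched for 5 minutes with 125 mM glycine. Conventional 254 nm irradiation recovers much less protein and would limit coverage from single dishes. After three interphase purifications, material will be precipitated, heated, digested with RNase A/T1 and recovered from a final organic phase.

A pilot blot will compare equal fractions of fixed, irradiated, uncrosslinked and undigested preparations to establish the yield advantage. Acceptance requires RNase-dependent recovery of hnRNP C and SRSF1 and exclusion of actin and histone H3. RNA yield will not serve as a proxy for protein yield.

Glycoproteins will be removed because they enter the interphase independently of RNA. The enrichment threshold will maximize the true-positive rate minus the false-positive rate on reference lists. Filtering against uncrosslinked samples will be lenient, as proteins with RNA recognition motifs can be recovered without crosslinking.

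Marker blots do not demonstrate purity across the proteome, and fixation may retain indirect partners. Any claim of direct binding will therefore require separate UV confirmation.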